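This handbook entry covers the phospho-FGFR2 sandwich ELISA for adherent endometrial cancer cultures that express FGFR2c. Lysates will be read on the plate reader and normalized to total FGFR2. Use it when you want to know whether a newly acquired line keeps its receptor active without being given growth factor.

1. **Keep half the wells in 10% serum, and give half 16 hours in 0.5%.** This matters most. In one line of this type, starvation suppresses basal phosphorylation and cellular FGF2 while sparing the response to added ligand, so starving everything risks a convincing false negative.
2. **Treat each half for 30 minutes with or without 10 ng/mL FGF2, plus vehicle or 300 nM infigratinib.** Include 5 µg/mL heparin sulphate throughout. FGF2 shows that the receptor can respond, although full serum may obscure the increase.
3. **Subtract the matching infigratinib reading.** Only inhibitor-sensitive signal counts as receptor activity.
4. **Stain unstimulated wells from both halves for FGF2.** Laboratories report differing outcomes, and some FGF loops in other cell types withstand starvation, so each line needs checking.
5. **Record the result as basal activity.** Serum could supply the activator, so an autocrine claim requires FGF2 knockdown and rescue with added ligand.
6. **Choose the medium for later plates.** Use low serum if FGF2 and signal both hold up, because it reduces serum factors. If basal signal drops, use 10%.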